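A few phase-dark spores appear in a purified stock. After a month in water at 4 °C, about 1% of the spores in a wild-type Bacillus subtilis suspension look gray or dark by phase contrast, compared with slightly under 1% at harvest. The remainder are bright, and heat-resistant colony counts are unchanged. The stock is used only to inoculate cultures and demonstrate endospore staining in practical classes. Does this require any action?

No, your stock is fine. A shift from slightly under 1% to about 1% is well within counting error, and the unchanged heat-resistant counts show that you haven't lost a meaningful number of dormant spores. Purified preparations normally contain a few germinated or damaged spores, and these won't affect inoculation or staining.

Keep it in water at 4 °C, protected from light, and take a quick look by phase contrast before each term's classes. Dispensing small aliquots for students is worthwhile, since it keeps nutrients and contaminants out of the main tube.

If the dark fraction ever climbs to around 5 to 10%, wash the spores two or three times in cold sterile water and recheck. Make a fresh batch if it keeps rising or you see vegetative growth.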